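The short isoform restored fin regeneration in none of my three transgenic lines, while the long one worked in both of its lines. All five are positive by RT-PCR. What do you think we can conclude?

You can conclude that the long isoform is sufficient to restore regeneration in this setting. The short one may well be unable to substitute, and three independent failures make an unlucky insertion site less likely, but for now the safe wording is that it "did not rescue under these conditions". RT-PCR only shows that some transcript is present.

The main alternative is that the short protein is poorly made or unstable, which would affect all three lines alike. Next is expression that's too low, or missing from the relevant cells in the regenerate.

The quickest check is a western on pooled regenerates from all five lines at about three days after amputation, using a tag or an antibody to a shared region. Without one, use transgene-specific RT-qPCR with DNase treatment and no-RT controls, although that leaves protein stability open. Staining sections or doing an in situ will show whether the right cells express it.

If a short line makes at least as much protein as your weaker rescuing long line, in the same cells, you have good evidence that the isoforms differ in function. If all three fall below that, make more lines with identically tagged constructs. Claiming that the long isoform is normally required would take an isoform-specific knockout.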